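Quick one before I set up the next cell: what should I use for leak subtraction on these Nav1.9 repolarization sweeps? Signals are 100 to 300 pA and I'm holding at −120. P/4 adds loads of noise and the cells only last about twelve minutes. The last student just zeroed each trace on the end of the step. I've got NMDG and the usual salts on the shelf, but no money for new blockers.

Turn P/4 off and subtract offline. Before and after each family, record 30 to 50 steps of 20 ms from −120 to −140 mV. Average them, then scale that response to each voltage transition, extending its plateau as needed. This takes seconds and adds little noise. If you can ignore the capacitive transients, just subtract the fitted ohmic leak, which adds none.

Don't zero on the end of the step. Nav1.9 builds up a slow inward current there, probably window current, and subtracting it would underestimate any early resurgent peak. Use the holding baseline and measure early and late current separately.

If the leak looks nonlinear, finish a few cells by replacing bath sodium with NMDG and repeating the protocol, starting by minute eight. Treat that as a cross-check, since it also removes sodium leak and can leave outward channel current. An agar bridge keeps the reference steady.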